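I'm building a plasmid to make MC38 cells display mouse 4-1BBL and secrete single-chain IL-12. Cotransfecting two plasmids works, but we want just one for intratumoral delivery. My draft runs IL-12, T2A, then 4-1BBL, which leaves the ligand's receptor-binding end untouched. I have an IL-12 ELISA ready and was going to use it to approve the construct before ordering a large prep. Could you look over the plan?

A good ELISA result could lead you to approve a plasmid that puts almost no 4-1BBL on the cell surface. 4-1BBL is a type II membrane protein, and placing it after IL-12 and T2A can nearly abolish its display while secretion looks normal. Reverse the order. The ligand will carry about twenty extra residues on its extracellular C-terminus, but for this pair that matters far less than losing display.

1. Put full-length 4-1BBL directly after the Kozak sequence. Keep its signal anchor, add no signal peptide, and delete its stop codon.
2. Add T2A in frame.
3. Finish with single-chain IL-12 and the only stop codon. Retain the p40 signal peptide and leave out that of p35.
4. Transfect this construct alongside your two-plasmid mixture, using the same total DNA mass. Include your original order if you want to confirm the effect in MC38.
5. At about 48 hours, stain intact cells for 4-1BBL, analyze them by flow cytometry, and run your ELISA on the supernatant. Approve a construct only if it delivers both products.
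6. Co-culture the cells with splenocytes and measure IFNγ. If the response is weak, immunoblot for uncleaved product.

The single plasmid may induce severalfold less IFNγ than the mixture even when it expresses well, possibly because of the T2A remnant. Don't abandon it for that reason alone, since a weaker co-culture response need not mean weaker tumor control. You would have to test that directly.

The evidence for this order is narrow, although it does concern your protein pair. The cause is unknown, and adding a furin site is an untested remedy. Hold the large prep until you have seen surface staining in your own cells.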